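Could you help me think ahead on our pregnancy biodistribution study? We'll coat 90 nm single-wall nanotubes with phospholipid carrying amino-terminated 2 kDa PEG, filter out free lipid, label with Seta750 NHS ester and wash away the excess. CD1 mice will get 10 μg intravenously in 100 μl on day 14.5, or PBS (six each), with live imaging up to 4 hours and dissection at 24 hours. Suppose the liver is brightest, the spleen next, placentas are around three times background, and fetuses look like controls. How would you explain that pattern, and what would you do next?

Let's start with what the camera sees, which is dye. Could it have left the tubes? The NHS ester forms a stable amide with the PEG amine, and we wash away the excess, so little free dye should be present. The weaker link is the adsorbed phospholipid, some of which could exchange onto plasma proteins. To explain our pattern, though, shed label would have to supply most of the signal. Small hydrophilic dye should mainly leave through urine or bile within hours, whereas bright liver and spleen at 24 hours is what we expect from particles. Shedding is therefore probably a minor contribution.

Next we should consider sensitivity. Placentas hold plenty of maternal blood, so some of their signal could be circulating tubes, although with 2 kDa PEG most should have cleared by 24 hours. And if a fetus received 0.1% of the dose, that would be only 10 ng, which we could easily miss.

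So we would read this as macrophage clearance in liver and spleen, modest placental accumulation, and no detectable fetal transfer, consistent with the placenta limiting passage. Next we would perfuse the dams and confirm tubes in tissue sections by their Raman G band, which is independent of the dye, checking whether they lie in maternal blood spaces, trophoblast or yolk sac. Spiked fetal homogenates would give us a detection limit. Then we would examine placental histology and fetal growth, and try earlier and repeated dosing, since an unexposed fetus can still suffer from a damaged placenta.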